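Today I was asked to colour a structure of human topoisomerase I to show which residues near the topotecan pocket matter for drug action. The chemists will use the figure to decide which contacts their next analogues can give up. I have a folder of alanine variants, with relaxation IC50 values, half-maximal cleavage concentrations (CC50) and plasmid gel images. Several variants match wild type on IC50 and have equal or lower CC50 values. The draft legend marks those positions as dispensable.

I cannot keep that legend until I know how much nicked plasmid the drug produces with each variant. Losing a side chain could nearly abolish trapping while leaving catalytic inhibition intact. The CC50 might even fall, because it describes only the remaining sliver of response. I would be telling the chemists to ignore a residue that poisoning depends on.

I will quantify nicked DNA as a percentage of input, using saturated titrations with matched enzyme and DNA. Variants with poor drug-free activity get flagged separately. For the rest, I will fit nicking = baseline + A × c^h / (CC50^h + c^h), where c is dose and h is the Hill slope. Each needs its own baseline, since drug-free nicking could pass for a response.

The colours will show A(variant)/A(wild type), the relative net plateau, with replicate errors and CC50 tabulated alongside. Only positions retaining both plateau and potency count as tolerant. Those with missing plateaus stay grey and undetermined. I will use a continuous scale, because no validated threshold exists and the evidence comes from a few bacterial enzymes.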